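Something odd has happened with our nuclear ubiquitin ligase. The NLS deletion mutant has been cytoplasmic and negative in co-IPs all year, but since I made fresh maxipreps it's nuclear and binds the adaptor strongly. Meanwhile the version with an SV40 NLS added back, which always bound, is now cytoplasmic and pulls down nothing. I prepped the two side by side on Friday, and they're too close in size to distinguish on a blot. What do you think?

The two plasmids almost certainly got swapped on Friday, since each now behaves exactly like the other.

1. Send both tubes for whole-plasmid sequencing, or Sanger across the SV40 NLS insertion site. Reading only the deletion won't help, because both carry it.
2. For a same-day answer, run a PCR with one primer in the SV40 NLS coding sequence and one in the ligase, using old DNA as controls. Only the add-back should amplify.
3. If they're swapped, relabel them and correct everything done since Friday. Check the source glycerol stocks too, in case the mix-up started there.

If the tubes are correct, the swap probably happened at transfection, so repeat with fresh dilutions beside the old preps. If reads are mixed, retransform and sequence single colonies.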